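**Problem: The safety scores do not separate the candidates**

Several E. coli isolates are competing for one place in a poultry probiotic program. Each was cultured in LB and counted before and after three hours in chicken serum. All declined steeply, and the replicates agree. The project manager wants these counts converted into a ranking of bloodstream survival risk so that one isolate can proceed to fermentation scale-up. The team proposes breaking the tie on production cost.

**Likely cause:** The tie may reflect the shared growth medium. LB can conceal an isolate's ability to multiply in serum, which may appear after growth in glucose minimal medium. Because isolates shift by different amounts, rescaling the existing counts cannot recover the ranking.

**Remedy:**

1. Regrow all isolates and controls in both LB and M9 containing 0.4% glucose, using washed starters and only essential supplements.
2. Harvest at matched growth phase, wash, and promptly challenge with normal and heat-inactivated serum from one pool.
3. Calculate F = CFU at three hours/CFU at time zero, retaining values above one.
4. Repeat on separate days and rank isolates by their higher F in normal serum. Let cost decide only among those killed under both conditions.

**Do not substitute:** Bile, anaerobic incubation or older LB cultures cannot be assumed to do the same job.

**Confirm:** The resemblance between gut-grown and minimal-medium cells rests on sparse mouse data. Where feasible, assay the leading isolate straight from the droppings of birds colonized with it alone, without intervening culture.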